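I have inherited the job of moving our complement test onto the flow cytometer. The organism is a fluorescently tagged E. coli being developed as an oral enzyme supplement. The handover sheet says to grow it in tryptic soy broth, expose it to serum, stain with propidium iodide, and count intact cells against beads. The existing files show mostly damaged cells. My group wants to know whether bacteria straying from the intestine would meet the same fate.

Before adjusting any gates, I need to think about what I am feeding these cells. Rich broth can yield bacteria that complement kills even though the same strain multiplies in serum after growth in minimal medium. The cytometer would report that misleading death perfectly accurately.

I'll run a rich-broth culture beside one in M9 with 0.4% glucose, inoculated from a washed starter and free of casamino acids, yeast extract and extra iron. At matched growth phase, I'll wash both and mix one volume with nine of normal or heat-inactivated serum. Neither gets a recovery period in broth.

The percentage stained cannot tell me whether survivors are dividing, so I'll use the beads to calculate intact cells at one and three hours relative to time zero, and verify by plating. The higher survival determines my answer.

If the cultures disagree, I'll request fresh pellets from germ-free mice colonized for five days and test the washed bacteria without regrowth. I expect them to resemble the M9 cells, though that expectation rests on little evidence.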